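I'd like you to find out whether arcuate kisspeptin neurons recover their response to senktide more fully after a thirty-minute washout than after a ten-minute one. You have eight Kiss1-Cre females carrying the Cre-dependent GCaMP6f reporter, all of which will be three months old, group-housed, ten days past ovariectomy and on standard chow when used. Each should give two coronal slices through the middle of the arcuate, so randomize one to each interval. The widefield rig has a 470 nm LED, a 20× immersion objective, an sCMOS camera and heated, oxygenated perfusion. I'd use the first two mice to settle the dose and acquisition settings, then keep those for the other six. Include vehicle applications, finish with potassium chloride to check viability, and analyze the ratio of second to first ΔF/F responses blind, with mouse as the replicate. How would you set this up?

I need the two arms to differ only in recovery time. With a chamber of about 1 ml perfused at 2 ml per minute, ten minutes gives twenty volume changes, so senktide lingering in the bath is unlikely. The tissue is slower, though. Senktide is potent and resists breakdown, and a large dose could keep these neurons active for ten minutes or more. The second response would then start from a raised baseline, shrinking its ΔF/F and making continued activation look like poor recovery. I think that is a substantial risk, though it depends on dose.

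Light exposure could matter on the same scale. If continuous illumination costs even 1% of the signal per minute, the arms lose roughly 10% and 26%. ΔF/F won't fully cancel that against widefield background, and any photodamage could hide better recovery at thirty minutes.

I'm less worried about reporter expression or slice position, since each slice supplies its own denominator and assignment is random. Spontaneous episodes are plausible after ovariectomy, but should be brief beside a senktide response, and the vehicle applications will show them. Twenty extra minutes in oxygenated solution should be tolerable, with potassium chloride revealing gross deterioration. Six pairs can resolve only a fairly large difference, so a null result would be inconclusive.

I'll use the first two mice to find a submaximal pulse, starting around 50 nM for one minute, whose response returns to baseline by about eight minutes of washout. For the other six, I'll fix that dose and record identical windows around each application, keeping the LED off for the extra twenty minutes so both arms receive equal light. Vehicle, potassium chloride and the blind comparison of ratios, paired by mouse, will follow as proposed.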